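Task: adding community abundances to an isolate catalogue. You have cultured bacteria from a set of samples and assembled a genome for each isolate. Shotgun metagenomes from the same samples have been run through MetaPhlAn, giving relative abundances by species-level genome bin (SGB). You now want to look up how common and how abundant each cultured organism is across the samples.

Establish what MetaPhlAn calls your isolates before joining the tables. The nearest SGB by average nucleotide identity (ANI) reflects the whole genome, whereas MetaPhlAn detects marker genes. Their labels usually agree, but can differ for an entire bin, even with matching databases. Every affected isolate then appears absent or inherits another bin's abundances.

1. Run FastANI against each SGB's centroid, or a representative if it has none, from the release behind your profiles.
2. Provisionally accept the best hit with ANI above 94% and aligned fraction (matched fragments divided by total query fragments) above 30%.
3. Select all failures and a random subset from every assigned bin. Include strong matches, because high ANI does not guarantee agreement. Three to five per bin is an untested starting point. With a few hundred genomes, take them all.
4. Simulate short reads from each genome separately, for example with ART's HiSeq 2500 model, at tenfold coverage and your metagenomes' read length.
5. Profile them with the original MetaPhlAn version, database and settings. Expect one dominant SGB. Several substantial hits suggest contamination or ambiguous markers.
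6. Cross-tabulate the labels and keep agreements. If all tested members receive the same alternative, relabel the whole bin. If results are mixed, profile every member and decide individually.
7. Give ANI failures their MetaPhlAn label, and exclude genomes that neither method assigns.
8. Record both labels and your choice. Join on the identifier as MetaPhlAn prints it, including any group suffix.

Finally, revisit bins that you cultured often but never see in the profiles. If an isolate goes undetected in its own simulated reads, enter its abundance as unknown rather than zero.

The cutoffs are working values from gut bacteria, and no general mismatch rate is established, so measure yours at step 6. Relabelling makes the tables compatible without deciding which taxonomy is correct.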